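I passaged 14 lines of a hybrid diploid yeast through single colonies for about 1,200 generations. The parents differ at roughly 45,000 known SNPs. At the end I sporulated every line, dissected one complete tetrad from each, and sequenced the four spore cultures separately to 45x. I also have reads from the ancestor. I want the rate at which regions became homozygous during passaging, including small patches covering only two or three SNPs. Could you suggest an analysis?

You can count the tracts directly, small ones included. Short tracts are suspect when homozygosity is inferred from diploid reads, because a caller can miss one allele at several neighboring sites that share reads and alignment errors. In that setting, you would require about ten SNPs or seek confirmation in spores. Your genotypes already come from all four haploid spores of every line, so you have that evidence and need no ten-SNP minimum.

1. Keep markers that are heterozygous in the ancestor and confidently called in all spores. Use uniquely mapped reads and the usual quality filters.
2. Check that each spore culture shows one allele per site. Widespread mixed calls suggest a mixed colony, while mixed calls on one chromosome suggest an extra copy.
3. Score segregation at every marker. A 4:0 pattern indicates that the diploid was homozygous. Treat 2:2 as heterozygous, and do the same for the occasional 3:1, which meiotic conversion produces.
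4. Join consecutive 4:0 markers from the same parent into tracts, keeping those with two or three SNPs. State any rule you use to merge nearby tracts.
5. Inspect depth across each tract and its flanks, and set copy-number changes aside.
6. Label tracts as internal if heterozygous markers flank both sides, or terminal if they reach the last marker on the arm. Report the span of the included markers as the minimum length.
7. Divide the count by 14 × 1,200, or 16,800 line-generations, to get tracts per genome per generation. Use the variation among lines to estimate uncertainty.

Report short tracts as their own category so that readers can compare your rate with rates from diploid sequencing. Events that fall entirely between markers remain invisible, and after this many generations one tract may reflect more than one repair event.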